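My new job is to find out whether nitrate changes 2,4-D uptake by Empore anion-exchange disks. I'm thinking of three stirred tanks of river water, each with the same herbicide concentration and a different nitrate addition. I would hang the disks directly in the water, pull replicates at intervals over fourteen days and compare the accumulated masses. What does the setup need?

My late points will come from long-soaked disks, and bare ones can start weakening after roughly a week in a tank of river water. That's only anecdotal, but I need disks I can handle. A 0.2 µm polyethersulphone membrane is cheap and won't noticeably delay 2,4-D uptake.

If I needed bare disks, I'd check their durability in our water and start with one-to-four-day screening. Presence or absence won't answer my nitrate question, though, so I'll cover every disk in all three tanks.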